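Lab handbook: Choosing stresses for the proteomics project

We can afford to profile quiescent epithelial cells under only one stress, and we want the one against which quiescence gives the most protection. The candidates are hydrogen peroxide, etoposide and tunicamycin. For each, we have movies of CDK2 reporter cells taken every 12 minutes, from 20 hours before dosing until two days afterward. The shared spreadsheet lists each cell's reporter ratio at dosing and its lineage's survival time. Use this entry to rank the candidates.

1. Extract cytoplasmic-to-nuclear ratios after dosing too, including in descendants. Stress sends anywhere from a fifth to nearly all cycling cells into quiescence, and their better survival lifts the "cycling" average. Ranking from the spreadsheet could therefore put the best candidate last.

2. Label lineages already quiescent (low at dosing), converting (cycling, then low) or persistent (active throughout). Start by counting daughters that stay at or below 0.5 from three hours after anaphase, or falls below 0.6 without mitosis, as conversions. Calibrate on untreated traces, and ignore drops just before death.

3. Plot three Kaplan–Meier curves per stress and report the converting fraction, f. If converters survive like quiescent cells, the spreadsheet shows only (1 − f) of the quiescent-versus-persistent gap.

4. Reclassify living cells at a fixed time after most conversions, and rank stresses by the subsequent gap. Otherwise, cells dying too early to convert inflate protection.

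5. Test the winner in wild-type and p21-knockout cells, with vehicle controls. Knockouts lack spontaneous quiescence, so extra stress-induced death supports protection, although p21 has other functions.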